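Dear student,

Trimming sequencing reads is meant to remove bad data before software assembles them into transcripts. A light trim serves the program Trinity well, but leaves SOAPdenovo-Trans missing many genes, probably because residual errors disturb it more.

Similarly, DNA strands that sense molecules by changing shape can go silent at a particular temperature while still binding, probably because their starting fold shifts. Testing only there rejects a working sensor. Either contest partly measures who likes the chosen conditions.

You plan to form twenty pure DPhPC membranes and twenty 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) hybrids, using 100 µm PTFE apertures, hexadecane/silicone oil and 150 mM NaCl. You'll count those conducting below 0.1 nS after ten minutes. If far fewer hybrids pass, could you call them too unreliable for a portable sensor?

Your two materials also face one inherited condition, and whichever it suits less will be underrated. For trimming or temperature, read aperture oil. I expect it to lower the hybrid's pass rate, so you might abandon a membrane that tolerates blood unusually well.

My reason is a qualitative report that this hybrid leaks with hexadecane/silicone oil but seals with hexadecane alone. Pure DPhPC seals with either, so its success proves little.

Please do your count with silicone-free chambers and films, pretreating both groups with 4% v/v hexadecane in pentane and waiting two minutes. To explain any failures with the mixture, test both compositions with both oils. Extra conductance only in hybrids with silicone would implicate that pairing.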